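When can a process be judged before it has finished? Two protocols for making pancreatic progenitors can give equal proportions of cells with the accepted markers, yet very different yields of insulin-making cells. Altered patterning may be responsible. Protocol changes are therefore approved on the final yield.

The general difficulty is that an intermediate can have every expected feature while lacking what the next stage requires. Selecting on those features then rewards candidates that will disappoint.

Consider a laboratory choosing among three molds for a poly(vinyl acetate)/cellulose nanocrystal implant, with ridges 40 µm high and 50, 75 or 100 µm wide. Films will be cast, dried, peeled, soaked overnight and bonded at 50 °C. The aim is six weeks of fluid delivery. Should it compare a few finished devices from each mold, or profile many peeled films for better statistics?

The peeled film corresponds to the progenitor, its profile to the markers, and delivery to insulin production. All three molds are likely to profile well, and the widest will seem best. More films would only make that misleading ranking more precise, so finished devices should be compared.

The changes needed are particular to this composite. Although casting copies the mold faithfully, soaking and bonding leave only about 25–50% of the depth. The dried films should be pressed on their molds at 90 °C for one hour before demolding. After sealing, section some, and push air through the rest under water, accepting those that bubble only at the outlets.

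Implantation is a further hurdle, at which even pressed 100 µm channels collapse. Take the 50 µm design forward, since modest animal evidence supports it, and confirm delivery in vivo.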